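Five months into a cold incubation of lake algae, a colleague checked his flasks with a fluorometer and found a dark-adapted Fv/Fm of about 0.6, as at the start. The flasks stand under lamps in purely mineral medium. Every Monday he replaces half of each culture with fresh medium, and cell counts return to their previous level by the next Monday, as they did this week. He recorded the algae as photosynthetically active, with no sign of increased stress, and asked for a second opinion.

His entry is sound. Fv/Fm can mislead when algae have sat for a long time without evidence of activity, because variable fluorescence may outlast electron transport. Such material needs a light curve before anyone calls it active. These cells, however, are still doubling weekly with light as their only energy source, which they could not do without sustained photosynthetic electron flow. The ratio can therefore serve as an ordinary stress indicator. He should keep the dark adaptation consistent, calculate (Fm − Fo)/Fm, and go on comparing it with his starting value.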